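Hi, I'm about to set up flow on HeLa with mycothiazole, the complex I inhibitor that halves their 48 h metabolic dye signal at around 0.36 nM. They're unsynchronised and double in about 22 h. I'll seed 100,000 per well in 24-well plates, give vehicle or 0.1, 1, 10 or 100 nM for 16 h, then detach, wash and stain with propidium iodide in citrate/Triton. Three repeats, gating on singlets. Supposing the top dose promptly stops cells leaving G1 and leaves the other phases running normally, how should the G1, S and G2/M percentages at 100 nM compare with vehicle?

Propidium iodide reports DNA content, so G1 nuclei sit at one peak, G2/M at twice that intensity, and S between them. After a block at G1 exit, the profile changes as cells already past the block finish the cycle, divide and join G1. In HeLa doubling every 22 hours, G1 lasts roughly 10–11 hours, S about 8 and G2/M about 3–4.

The thing to check is whether 16 hours is long enough for that to show. A cell that has just entered S when you dose needs about 11–12 hours to divide, so nearly all of the S and G2/M population should clear with around four hours to spare. You don't need a full doubling time. Dose isn't a limitation either, since you are supposing a prompt block at 100 nM, which is also nearly 280 times the concentration that halves the dye signal.

So expect a large rise in G1 and a collapse of the other two fractions. As rough estimates, vehicle should give 55–60% G1, 25–30% S and 10–15% G2/M. At 100 nM you should see about 90% or more in G1, with S and G2/M each down to a few percent, mostly slow stragglers. A shift of 30 points or more will be obvious across three repeats, and your 16-hour exposure is well suited to seeing it.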